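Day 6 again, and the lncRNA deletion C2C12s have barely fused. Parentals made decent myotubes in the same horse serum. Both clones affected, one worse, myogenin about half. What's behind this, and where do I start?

My first bet is clonal variation or culture history. Single C2C12 clones often fuse worse than the parental pool, especially after extra passages or getting confluent during expansion. Two affected clones keep a real phenotype in play, but parentals alone can't settle it. Start by differentiating your earliest stocks beside three or more unedited clones from the same cloning round.

1. Cloning or passage has reduced their ability to differentiate. If control clones vary just as widely, this is the likely answer. Edit low-passage parentals again with Cas9 RNPs and test the pool promptly against a mock-edited pool, checking deletion efficiency. This is also the best route if you kept no control clones. Keep growing cultures below about 60 to 70% confluence.
2. The clones are too sparse at the switch. Slower growth leaves fewer cell contacts, so adjust seeding until every line reaches 90 to 100% confluence, then switch to 2% horse serum and feed daily. Your serum is fine, given the parentals.
3. The deletion really impairs differentiation. This becomes likely if control clones fuse and edited pools don't. Knock down the RNA in parentals with two independent gapmers, and try expressing it in the clones. Rescue supports an RNA acting in trans. If neither has an effect, suspect a deleted enhancer or a role for transcription itself, and measure neighbouring genes. If one changes, compare strand-specific RNA-seq coverage across the interval in edited and control cells before calling it lost regulation, since deleting termination signals can let transcripts from surviving promoters run into a neighbour.

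For that first comparison, collect RNA on days 0, 1, 3 and 5 for Myod1, Myog, Mymk and Myh3, and stain for myosin heavy chain on day 5. Score both the fraction of nuclei in myosin-positive cells and nuclei per positive cell. Few positive cells means poor entry into differentiation, which your halved myogenin hints at, whereas many positive cells with single nuclei means a fusion defect. Low MyoD on day 0 would show that the problem precedes the switch.

Fix and stain your current plates before discarding them, as they can make that distinction this week.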